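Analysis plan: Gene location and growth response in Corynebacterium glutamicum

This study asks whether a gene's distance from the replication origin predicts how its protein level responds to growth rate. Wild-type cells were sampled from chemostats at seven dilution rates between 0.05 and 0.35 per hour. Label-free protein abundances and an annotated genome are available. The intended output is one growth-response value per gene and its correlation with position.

Because single-study slopes are unreliable even in sign, and can conceal or reverse a chromosome-wide gradient, our cultures will be one input among several.

1. We will gather all wild-type, steady-state datasets with at least a twofold growth range.
2. Each will separately supply a slope k and standard error SE for ln(copy fraction) against growth rate.
3. Each gene's consensus, Σ(k/SE²)/Σ(1/SE²), will be correlated with position.
4. We will recompute this for about 100 random condition subsets at each of several sizes. Continued strengthening at full size will suggest that noise still weakens the estimate.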